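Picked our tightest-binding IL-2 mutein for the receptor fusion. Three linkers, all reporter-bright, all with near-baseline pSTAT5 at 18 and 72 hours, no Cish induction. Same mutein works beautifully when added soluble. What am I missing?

My best bet is that your tightest binder is the wrong pick. Soluble potency can rank fusions backwards, with a weak variant sustaining signal while a potent one sits near baseline. Tethering already supplies a very high local concentration, and a tight binder may engage soon after synthesis and get the receptor degraded, though that mechanism is unproven. A bright reporter only shows that the cassette is expressed.

1. The fusion is retained or rapidly degraded, through tight binding or poor folding. Swap in the parental IL-2 and two weaker variants, including one that looks too weak in solution. Use all three linkers, since the best linker can differ between ligands. Check that there is a single signal peptide, at the very front.
2. It reaches the surface but can't recruit the partner chain. All three linkers may share the same bad geometry. Try 30 to 40 residues if yours were shorter, compare glycine-serine with CD25-derived linkers, or move the ligand to the other signaling chain. If the mutein's soluble potency relies on CD25, include one with intact beta and gamma binding.
3. The shared receptor portion is defective, or the ligand is clipped off. Sequence the whole plasmid and check the protein's size by western blot, then repair the receptor or replace the cleaved junction.

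The quickest test is to stain intact and permeabilized cells for the fusion, ideally through an N-terminal tag, since IL-2 antibodies may miss bound or mutated ligand. Staining only inside the cell, or hardly at all, points to the first cause, while good surface staining favors the second or a faulty receptor tail.

On the same day, pulse starved cells with soluble mutein for 15 minutes and read pSTAT5, comparing reporter-positive and negative cells in the same tube. A blunted response only in the positives suggests that the fusion ties up or depletes partner chains. Ordinary feedback after strong signaling is less likely, since I'd expect some Cish at 18 hours.

I'd start cloning the affinity series now and rank it by reporter-positive cell counts and sustained pSTAT5 after a week without cytokine. If everything stays silent, express the mutein as a separate membrane-anchored protein, accepting some signaling to neighbors.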